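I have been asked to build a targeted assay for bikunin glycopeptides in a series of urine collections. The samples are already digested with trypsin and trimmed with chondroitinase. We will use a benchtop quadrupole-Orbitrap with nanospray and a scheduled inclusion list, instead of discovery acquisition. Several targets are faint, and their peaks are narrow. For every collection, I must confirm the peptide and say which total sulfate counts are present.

My first thought is to alternate polarities, since sulfate is so labile. That would cost points across narrow peaks, though, and negative fragments would barely help with the peptide. The serious loss occurs in HCD, after the precursor has been selected, and a gentle source appears to cause little. Targeting does not change that order, so I will stay positive and keep a full MS1 scan in every cycle.

I will build the list from peptide mass + 993.2809 + 379.1115k + 79.9568s, including any other modifications. The extra disaccharides beyond the hexasaccharide are k, and the sulfates, s, run from zero to k + 3. Each count will come from an intact mass matching within 10 ppm. HCD will confirm identity through three b/y ions, the bare peptide and m/z 362.11. Sulfate-free fragments will not lower my count.

Retention has only been established on one setup, so I need a check. Bikunin should carry about one sulfate per GalNAc near the linker. If it falls well short and lighter traces mirror heavier ones, I will soften the source and label earlier counts as minimums.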